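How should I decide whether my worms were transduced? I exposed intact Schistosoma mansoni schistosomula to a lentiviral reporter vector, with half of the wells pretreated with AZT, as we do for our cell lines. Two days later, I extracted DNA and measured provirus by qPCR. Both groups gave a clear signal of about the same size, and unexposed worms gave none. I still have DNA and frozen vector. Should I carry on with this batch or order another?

Equal signals can arise from successful transduction, because antiretrovirals can leave provirus levels undiminished in intact schistosomula. The cause is unknown. Nevirapine, which unlike AZT needs no metabolic activation, can fail too, so switching drugs is no reliable fix. The evidence is limited and does not exclude modest inhibition, but your result is no reason to discard the batch.

Instead, treat the vector with DNase, heat half at 65°C for two hours, and give worms matched doses. At 24–48 hours, early and late vector cDNA should be near background in the heated group. Active vector should also give clearly more provirus.

Then sequence vector–genome junctions. Keep reads with the vector end and at least 30 uniquely mapped host bases at mapping quality 30, remove duplicates, and merge sites within 250 bases. Count separately those where the terminal CA of the long terminal repeat directly meets host DNA, since this marks integrase activity.

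Carry on if heating abolishes the signal and those junctions appear. Otherwise, suspect plasmid carryover or unintegrated DNA.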